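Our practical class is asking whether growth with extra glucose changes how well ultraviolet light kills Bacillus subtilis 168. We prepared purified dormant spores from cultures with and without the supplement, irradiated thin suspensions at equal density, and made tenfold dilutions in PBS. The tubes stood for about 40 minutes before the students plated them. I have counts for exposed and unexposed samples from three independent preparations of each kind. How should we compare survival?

Each colony comes from a spore that survived the lamp, came through dilution and then germinated on agar. Dividing exposed by unexposed counts isolates the lamp's effect as long as dilution treats both samples alike.

That assumption can fail with fragile growing cells. Trehalose-deficient Candida albicans, for example, dies in PBS, apparently from hypoosmotic shock, and treatment may change the loss. Those cells call for recovery tests and usually 1 M sorbitol.

You are plating dormant spores, which tolerate even prolonged storage in pure water. Forty minutes in PBS poses no osmotic threat, so keep your buffer and your counts.

Have the students select plates with about 30 to 300 colonies and calculate titers as colonies × dilution factor / volume plated. For each preparation, calculate log reduction = log₁₀(unexposed titer / exposed titer). Compare the two groups at the same ultraviolet dose, using the preparations as replicates, and report the difference in mean log reduction with a confidence interval. Record samples without colonies as below the detection limit. A smaller log reduction means better survival.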